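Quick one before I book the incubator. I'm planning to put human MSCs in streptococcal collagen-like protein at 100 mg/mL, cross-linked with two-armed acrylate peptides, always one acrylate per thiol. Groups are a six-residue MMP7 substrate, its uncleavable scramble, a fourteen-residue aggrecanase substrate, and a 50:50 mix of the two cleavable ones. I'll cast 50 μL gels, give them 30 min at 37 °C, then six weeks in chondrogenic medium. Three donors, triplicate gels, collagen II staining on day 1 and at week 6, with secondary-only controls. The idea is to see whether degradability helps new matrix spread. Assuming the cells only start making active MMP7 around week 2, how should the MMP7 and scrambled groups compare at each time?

I start with what the cells can do at each time. On day 1 they have barely begun differentiating and, on your assumption, have no active MMP7, so both linkers should be intact. From about week 2, cleavage should loosen the network around cells in the MMP7 gels just as collagen II production builds. Collagen is large and assembles near where it is secreted, so that extra room should help it spread.

Could swapping peptides change the starting stiffness or mesh enough to mimic this? It would take a substantial difference in cross-linking efficiency or network structure. But the substrate and its scramble share length, composition and net charge, and both gels have the same protein concentration and acrylate-to-thiol ratio. I'd expect residue order alone to matter little beside four weeks of cutting cross-links. The concern has more force for the fourteen-residue linker and the mixture, but those aren't part of this comparison.

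I also wonder whether the scrambled gels will stay closed for six weeks, given slow hydrolysis or other proteases. To erase the contrast, that background breakdown would have to rival the targeted cleavage. The bacterial triple helix lacks the usual mammalian collagenase site, and both groups share the same backbone and linkage chemistry, so I'd expect at most some narrowing of the gap.

On day 1, then, I expect the groups to look alike, with little or no collagen II above the secondary-only controls. At week 6, both should stain, but the MMP7 gels should show collagen II extending farther from the cells and perhaps joining between neighbours, while the scrambled gels keep it in tight pericellular shells. Those shells may be very bright, so score stained area or distance from the cell. Your two time points won't show when the groups diverge, but they suit your question, and I'd book the incubator.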